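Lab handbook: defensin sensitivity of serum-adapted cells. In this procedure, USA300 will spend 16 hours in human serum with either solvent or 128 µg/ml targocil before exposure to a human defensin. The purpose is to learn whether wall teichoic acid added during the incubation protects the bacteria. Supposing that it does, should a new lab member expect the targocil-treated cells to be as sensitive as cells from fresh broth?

Do not count on that. Expect D-alanylated wall teichoic acid (WTA) to remain above the broth level with this treatment, so the cells could stay protected even if the hypothesis is correct. The reason for the shortfall is unknown, and targocil may still inhibit partly.

1. Set up separate serum cultures containing 64 µg/ml tarocin A1 and 128 µg/ml tunicamycin for the full incubation. Each prevents the usual doubling of WTA, leaving the broth amount.
2. Extract WTA from equal cell numbers of starting broth, solvent-only serum and every drug culture. The first two define the rise you need to block.
3. Run a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue and assay the extracts enzymatically for D-alanine. These show the polymer and its D-alanine content.
4. If serum gave a rise, calculate (drug − broth)/(serum − broth). Accept a value near zero only with steady viable counts, because dying cells could also fail to add polymer.
5. Judge defensin sensitivity only in cultures that pass. If these remain protected, count that against a role for the extra WTA.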